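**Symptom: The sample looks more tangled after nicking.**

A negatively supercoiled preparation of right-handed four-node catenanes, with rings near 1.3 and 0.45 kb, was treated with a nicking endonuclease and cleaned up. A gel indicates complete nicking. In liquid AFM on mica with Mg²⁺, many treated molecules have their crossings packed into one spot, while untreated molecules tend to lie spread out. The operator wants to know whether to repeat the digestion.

Most plectonemes in small DNA circles do not survive adsorption with Mg²⁺, so supercoiled catenanes can lie open. Right-handed interlinking also encourages a positive loop, which negative supercoiling suppresses and nicking permits. Packed crossings are therefore consistent with successful digestion.

**Action:** Keep the sample. Scan unlinked supercoiled and nicked plasmids in that buffer. If the supercoiled control shows few crossings, accept the pattern and compare shape frequencies, including untraceable molecules. The loop explanation remains provisional, so use fresh controls for other ring sizes, handedness or surfaces.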